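How much of what we call a cell's ability belongs to the liquid around it? Retinal pigment cells under red light increase their nitric oxide signal if their buffer contains pyruvate. In buffer without fuel they seem indifferent to the light, possibly because the response depends on how respiration is fed.

Fly cells overproducing the signalling protein Hedgehog can likewise look like poor secretors. The protein consumes cholesterol as it matures, and flies cannot make any, so precursor backs up inside. In both cases, a gap in the medium passes for a limit of the cell. Now to your plan.

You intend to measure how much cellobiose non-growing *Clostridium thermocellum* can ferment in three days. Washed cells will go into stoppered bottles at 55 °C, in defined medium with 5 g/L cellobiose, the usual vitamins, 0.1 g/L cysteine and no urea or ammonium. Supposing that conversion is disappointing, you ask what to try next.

You would be judging capacity in a stripped medium, and an ingredient removed for one reason may be needed for another. Nitrogen is your pyruvate or cholesterol. Without it, expect fermentation to stall after about a day with half the sugar left, possibly because ammonium activates enzymes that form pyruvate. You would underrate your cells.

Unlike those other supplements, though, restoring urea spoils the experiment by restarting growth. So put it back and limit sulfur instead. Omit sodium sulfate, replace bulk magnesium sulfate with the chloride, and cut cysteine to 0.01 g/L, deoxygenating carefully. Allow about one doubling, and start your clock when the optical density levels off. Check that products keep rising beyond the first day.

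Measure released glucose too, and base rates and yields on fermented cellobiose: moles consumed minus half the moles of glucose. Rates fall with time, especially at 55 °C, so send me one for each sampling interval.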